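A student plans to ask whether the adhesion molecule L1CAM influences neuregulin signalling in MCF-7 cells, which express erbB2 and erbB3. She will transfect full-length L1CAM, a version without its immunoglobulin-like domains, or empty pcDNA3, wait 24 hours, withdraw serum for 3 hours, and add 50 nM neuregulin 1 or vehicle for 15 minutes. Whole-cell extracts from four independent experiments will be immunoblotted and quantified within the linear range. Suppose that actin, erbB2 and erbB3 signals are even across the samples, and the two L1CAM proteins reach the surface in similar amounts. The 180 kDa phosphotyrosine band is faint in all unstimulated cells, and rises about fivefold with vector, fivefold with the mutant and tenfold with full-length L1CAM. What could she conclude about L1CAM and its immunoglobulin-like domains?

A total phosphotyrosine blot reports receptor activation only if receptor amounts are comparable and the band mainly represents those receptors. If L1CAM raised erbB3 abundance, the signal could increase without any change in responsiveness. But explaining this result would take roughly a doubling, which her linear-range blots would show, and both erbB2 and erbB3 are even.

Band identity also deserves a thought, since full-length L1CAM runs fairly close by, at about 200–220 kDa, and can be tyrosine phosphorylated. To mislead her, it would have to merge with the 180 kDa band and gain as much neuregulin-dependent signal as the receptors themselves. That is unlikely on a well-resolved gel. MCF-7 cells respond strongly through erbB2/erbB3, making these receptors the natural assignment, which an erbB3 immunoprecipitation or phosphospecific blot could confirm.

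The mutant might have failed simply because it never reached the membrane, but similar surface expression answers that. Its match to the vector also argues against a general effect of overexpressing a membrane protein.

She can conclude that expressing full-length L1CAM roughly doubles neuregulin-induced phosphorylation of the 180 kDa erbB band, without raising receptor abundance or appreciably activating it alone, and that this enhancement requires the immunoglobulin-like region. Because 50 nM is probably near saturation, she should describe a larger response at 15 minutes; claiming greater ligand sensitivity would need a dose-response curve. Whether those domains bind the receptors directly or act through adhesion or clustering remains a separate question.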